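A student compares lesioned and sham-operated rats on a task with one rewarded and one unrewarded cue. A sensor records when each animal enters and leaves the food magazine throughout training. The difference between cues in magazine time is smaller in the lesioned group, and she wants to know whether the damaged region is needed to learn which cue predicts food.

**1. Does her result establish a learning deficit?**

It does not. Rats can show what they know through longer stays, more visits or faster arrival. The most revealing measure differs among individuals, can change with practice, and might be altered by surgery.

**2. What should she calculate?**

She should analyze and report entries, percentage time, and cue duration minus first-entry latency, scoring inactive trials as zero. Separately for each animal, she then z-scores these across all trials together, since standardizing within cues would erase the discrimination. A principal component analysis of that animal's data supplies three first-component loadings. Each trial's score is the sum of each loading times its z-score, signed toward approach. Averages by rat, cue and session enter a mixed ANOVA testing group × cue and group × cue × session.

**3. How should she interpret the outcome?**

An impairment that survives in the combined score strengthens the case for a deficit, while one confined to raw measures points toward changed response style. Evidence with lesions is thin, so she should check that each rat's score follows its clearest raw curve.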